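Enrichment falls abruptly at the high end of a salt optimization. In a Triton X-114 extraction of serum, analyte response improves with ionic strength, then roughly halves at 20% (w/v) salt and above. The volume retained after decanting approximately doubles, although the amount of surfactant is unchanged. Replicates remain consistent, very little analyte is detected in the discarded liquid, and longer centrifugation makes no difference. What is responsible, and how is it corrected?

The extract is being diluted by retained brine, since double the volume at half the response means recovery is unchanged. Most likely, the surfactant-rich phase now sits between two aqueous layers, probably in part because salt raises the aqueous density. Decanting removes only the upper one.

- Use the best salt level that gives only two layers, with some margin, starting at 10%.
- If high salt is essential, decant the upper layer, slowly withdraw the lower one from the tube bottom with a microsyringe, and only then measure the extract or make it up to a fixed volume.
- If the surfactant layer is bulky and opaque, salted-out serum protein may be trapping brine, so deproteinize first.

Layer order can vary with salt and matrix, so run serum and water at 20% salt with a little hydrophobic dye and look before decanting. A colored band with liquid beneath it confirms the lower layer, while a band that is itself swollen only with serum implicates protein.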